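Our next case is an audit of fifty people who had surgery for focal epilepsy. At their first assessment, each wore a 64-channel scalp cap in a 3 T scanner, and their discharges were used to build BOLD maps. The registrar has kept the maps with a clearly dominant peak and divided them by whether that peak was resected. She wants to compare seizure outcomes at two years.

When would that split mislead us? With implanted electrodes, signal loss near contacts may demote the real focus to a weaker cluster. A spared peak then suggests failure only if no significant cluster was removed, and the intermediate cases get no prediction.

But these people wore scalp caps, so there were no contacts inside the head to hide the focus. She can keep her two groups and run Fisher's exact test on Engel I–II against III–IV. Results do vary between labs, so, like her, you should check predictive values and their intervals in your own patients.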